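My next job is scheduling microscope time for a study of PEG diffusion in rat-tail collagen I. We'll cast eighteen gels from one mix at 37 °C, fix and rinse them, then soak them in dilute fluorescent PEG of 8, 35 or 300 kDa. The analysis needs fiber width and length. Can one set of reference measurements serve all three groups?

Polymer size varies between groups that I want to treat as structurally alike. Background polymers can reshape a network as it assembles. At 100% volume occupancy, 8 kDa PEG bundles collagen more than 4 °C gelation does, larger PEG gives smaller fibers, and no PEG gives the finest. That would confound probe size with architecture.

But it requires collagen that is still assembling in a crowded solution. Mine will be set and fixed before it meets any PEG, so all three groups inherit the same kind of network.

I'll assign gels at random, book one reflectance session for a representative sample, and use those dimensions throughout.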